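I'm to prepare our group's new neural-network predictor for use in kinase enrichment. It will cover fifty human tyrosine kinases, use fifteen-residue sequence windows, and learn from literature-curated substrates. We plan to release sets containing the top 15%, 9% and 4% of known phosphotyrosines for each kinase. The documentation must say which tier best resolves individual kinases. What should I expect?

All fifty outputs will rank one collection of candidates, after learning from a record that covers some candidates far better than others. In that arrangement, familiar examples can earn high scores under every label. Narrowing to the top then enriches for what the labels have in common.

For us, that would mean a 4% tier filled with the same celebrated phosphotyrosines. If I called it the most discriminating, I'd be steering users to the sets least able to separate their kinases.

I can't deduce that this will happen. GPS 5.0 tyrosine sets become more alike on tightening from 15% to 4% false positives, even among remote relatives, and study bias may be why. Yet PhosphoPICK has that bias and still separates better when tightened. Our tool could go either way, so the recommendation has to wait for a measurement.

Independent sets covering fractions p and q have a Jaccard index near pq/(p + q − pq), so my baseline falls from about 0.08 to 0.02 across these tiers. I'll compare the real pairs with that and count kinases reaching about 0.5. I'll also see whether widely catalogued sites gather more kinases in the top tier. If overlap climbs, I'll drop the most connected sites and recalculate to look for a common core. The documentation will recommend the tier with least overlap and usable coverage.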